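When does adding something prove that its special property matters? Calcium restores uptake by a transporter in negatively charged vesicles at low salt, which suggests regulation. Yet magnesium does the same, probably because either ion steadies the membrane.

Protein-loaded lipid disks increase blood progenitor numbers over buffer, which suggests signaling. Yet disks carrying no cargo also increase them, through an unknown process. In both cases, only a similar but nonspecific addition reveals how much credit is deserved.

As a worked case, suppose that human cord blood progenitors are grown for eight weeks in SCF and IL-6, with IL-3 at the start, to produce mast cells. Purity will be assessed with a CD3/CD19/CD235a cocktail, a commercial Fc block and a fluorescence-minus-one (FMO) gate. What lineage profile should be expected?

This design also compares an addition with nothing, so properties shared by the whole class of reagent will be read as specific. The cocktail stands where calcium stood, and an irrelevant antibody would be its magnesium. Mast cells accumulating in mouse IL-3 cultures bind antibodies nonspecifically, apparently through their granules, and form a broad, dim population that an FMO scores as lineage-positive. Granulated human cells may do so too, in which case purity would be understated.

To settle the suspicion, prepare the complete panel with the cocktail replaced by controls matched for isotype, fluorochrome and concentration. Dim staining beyond the FMO in this tube would indicate nonspecific binding. If it appears, titrate heparin alongside the Fc block, seeking a dose that reduces it without weakening true positives in fresh cord blood. Treat sample and control alike, and place the boundary above the isotype's remaining dim population.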